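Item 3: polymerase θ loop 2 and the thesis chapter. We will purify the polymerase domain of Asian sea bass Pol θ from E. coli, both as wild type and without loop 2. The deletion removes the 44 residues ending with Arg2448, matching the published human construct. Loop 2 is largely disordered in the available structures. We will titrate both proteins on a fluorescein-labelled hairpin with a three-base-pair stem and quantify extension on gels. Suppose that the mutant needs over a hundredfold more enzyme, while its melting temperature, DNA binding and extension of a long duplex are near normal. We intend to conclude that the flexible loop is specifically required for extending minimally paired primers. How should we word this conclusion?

A hundredfold defect is large, so I first want to know whether the mutant could simply be a bad preparation. Near-normal melting argues against global misfolding, and near-normal extension of a long duplex argues against mostly inactive enzyme. Both proteins see the same fluorescein and the same hairpin, so neither the label nor fraying of the stem would create the difference alone. I believe the selective defect.

What I can attribute it to depends on exactly what separates the proteins. The mutant lacks a flexible stretch, but it also lacks every side chain in those 44 residues and has a new backbone junction. The loop is only largely disordered, and its ends, where it rejoins the folded domain, are the parts most likely to hold a defined position. The last residue removed is an arginine. Near the primer, an arginine could grip a backbone phosphate, although I can't establish that contact from the information here.

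Would my controls notice such a loss? A long duplex has enough pairing and other protein contacts to tolerate it, whereas a three-base-pair stem might depend on it to keep the 3′ end aligned. Overall binding could stay normal because it need not reflect productive positioning, and one surface arginine may barely affect melting. Losing Arg2448 alone could therefore give the entire pattern. Matching the human construct doesn't help, since the same boundary could carry the same confound into both species.

Restoring that arginine to the deletion would separate the explanations. Recovery would undermine a requirement for the flexible portion, while a persistent defect would strengthen it.

I'll write: “Deleting residues 2405–2448, comprising loop 2 through Arg2448, selectively impairs extension of a minimally paired primer. This does not distinguish a role for the flexible loop from loss of Arg2448.” I'm confident in that wording, while the arginine's contribution remains an unproven risk. Before crediting the loop itself, I'll test a deletion that retains Arg2448.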